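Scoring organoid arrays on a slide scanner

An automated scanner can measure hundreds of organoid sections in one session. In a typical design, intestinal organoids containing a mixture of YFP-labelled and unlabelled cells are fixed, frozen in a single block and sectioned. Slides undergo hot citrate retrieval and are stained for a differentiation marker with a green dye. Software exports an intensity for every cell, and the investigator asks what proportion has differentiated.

Fluorescent reporters do not all lose their fluorescence during retrieval. Conditions that silence GFP can leave YFP or DsRed visible, even after additional lithium borohydride bleaching. A scanner's green filter collects surviving YFP along with the dye, so labelled cells may cross the positive threshold without containing any marker. Scanning more cells does not reduce this bias.

Channels should therefore be assigned after a pilot scan. Acquire unstained reporter sections before and after the exact retrieval, at production exposure, together with treated organoids lacking the reporter. The pilot is essential because laboratories report inconsistent outcomes, and the supporting observations are qualitative ones from larval zebrafish retina.

If reporter cells become indistinguishable from the unlabelled control, green may be reused. Otherwise, retain it for identifying those cells in all scans, and detect the marker in far-red. A positive call then requires far-red signal that is absent from a no-primary section of the same reporter culture. Existing green measurements from reporter cells should be recorded as undetermined.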